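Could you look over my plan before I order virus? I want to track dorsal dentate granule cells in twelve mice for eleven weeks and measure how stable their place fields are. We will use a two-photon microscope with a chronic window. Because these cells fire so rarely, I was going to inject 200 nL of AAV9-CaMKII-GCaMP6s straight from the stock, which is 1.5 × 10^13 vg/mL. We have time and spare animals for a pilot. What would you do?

Change the indicator first. Strong GCaMP6s expression in granule cells can cause generalized seizures, and jGCaMP8s may be worse. That risk matters more than catching every transient.

1. Order GCaMP6f. You will miss more small events, but it rarely causes seizures when delivered in the same way.
2. Pilot several dilutions, for example fivefold, twentyfold and fiftyfold, with the window implanted and for all eleven weeks. Seizures typically cluster at weeks 6–8 and then fade, so checking only the beginning and end can miss them. Implants may bring the onset forward.
3. Take the lowest dose that gives usable signals. This is essential if you have to return to GCaMP6s. Heavy dilution greatly lowers its risk, but you must establish whether you can still image at that dose. Switching to a synapsin promoter does not guarantee safety.
4. Record EEG, EMG and video for 24–48 hours every week in the pilot mice and in GFP controls. Compute 19–23 Hz power in 5-second windows stepped by 2 seconds. Flag excursions more than 2–3 standard deviations above the mean, and confirm each by eye.
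5. In every imaging session, inspect population fluorescence for very large events with a slow build-up, a rapid rise, a long plateau and a decline. Sessions are too short for this to replace EEG.
6. Report any affected mice and analyze their place fields separately. If you want to attribute changes to experience, include untrained mice at the same time after injection, because rising excitability could resemble learning.

The evidence behind this advice is thin, and it does not cleanly separate promoter, serotype and titer. It also does not prove GCaMP6f harmless, and some transgenic GCaMP6f lines show epileptiform activity. Your pilot EEG is how you check your own preparation.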